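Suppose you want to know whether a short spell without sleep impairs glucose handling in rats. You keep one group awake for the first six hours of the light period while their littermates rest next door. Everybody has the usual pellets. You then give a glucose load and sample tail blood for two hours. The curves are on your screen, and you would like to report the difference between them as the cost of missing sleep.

But what did those rats eat, and what did they burn? On this schedule, mice may eat no more than usual or over twice as much, and they can drop roughly 5% in weight with food available. Laboratories disagree, and rats may behave differently, so check your own animals.

Start with a balance. Measure food consumed, allowing for crumbs, and compare each rat's final weight with its own average at that hour on two baseline days.

If the wakeful rats eat more, your curves may simply reflect a recent meal. Repeat with matched portions, or empty everyone's hopper. Keep weighing, because bigger meals can still fall short of need.

If they get lighter, pair-feeding cannot settle the matter, since staying awake costs energy. Add rats that fast but may sleep, tune the restriction to give the same loss, and confirm that they do sleep. You could also supplement the wakeful rats until weight holds, giving resting controls the same diet. Both controls still need validation.

Test everyone at the same hour without refeeding, and measure corticosterone, because stress remains a possible explanation. Your strongest case is a difference from both fed and fasted sleepers.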